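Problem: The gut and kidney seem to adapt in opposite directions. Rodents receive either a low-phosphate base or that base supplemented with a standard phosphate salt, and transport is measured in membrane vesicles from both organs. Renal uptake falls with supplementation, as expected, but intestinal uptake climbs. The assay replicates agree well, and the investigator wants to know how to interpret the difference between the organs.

The customary design adds NaH2PO4 or KH2PO4 and gives controls a chloride salt. Its flaw is that dihydrogen phosphate also supplies acid, which the control leaves unmatched. The intestinal increase therefore cannot yet be assigned to phosphate, even when the kidney behaves normally.

Rebuild the diet from monobasic and dibasic salts. The dibasic molar fraction is approximately 1/(1 + 10^(pKa − pH)), or about 0.6 for pH 7.2 with an effective pKa of 7. Test uniformly prepared slurries of all finished diets, base included, and adjust until their pH agrees. Equalize sodium and potassium, and monitor urine pH and blood bicarbonate for remaining acid-base differences.

Next, run low-phosphate, acidic high-phosphate and pH-matched high-phosphate groups together. Use one feeding schedule and sampling interval, since timing can change the response, and record intake. If only the acidic group rises, suspect the formulation. If both supplemented groups rise, phosphate is supported.

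This check is necessary because published results conflict and acidity has not been shown to cause the reversal. Meanwhile, report an effect of the particular diet and name its salt.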